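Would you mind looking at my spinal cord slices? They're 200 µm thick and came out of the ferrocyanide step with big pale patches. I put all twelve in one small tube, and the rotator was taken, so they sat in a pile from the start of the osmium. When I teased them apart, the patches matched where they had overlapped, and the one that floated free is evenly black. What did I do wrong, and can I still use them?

The slices shielded each other in the pile, so the covered areas got too little osmium and ferrocyanide. Your evenly black slice is a good control, showing that the solutions worked. The others are probably usable if they were well fixed in aldehyde, have stayed wet and haven't yet gone into thiocarbohydrazide (TCH).

I would restain them now, working in the hood:

- Rinse three times for 10 minutes in your usual buffer, and give each slice its own flat-bottomed vial or well. Lift them on a spatula, since they will be brittle.
- Add 1 to 2 mL of fresh 2% buffered osmium tetroxide per slice, seal, and leave for 60 to 90 minutes at room temperature. Plain osmium penetrates better than the reduced mixture.
- Replace it with 2.5% buffered potassium ferrocyanide, or your usual concentration, for about an hour.
- Check both faces for even color, then wash thoroughly and continue. If patches remain, repeat the osmium before moving on, because TCH amplifies the osmium already bound and will carry any unevenness forward.

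The free-floating slice needs no repeat, so hold it in cold buffer and finish it alongside the others. Color alone won't prove the rescue worked. After embedding, cut a thin section across a former patch and compare it with that control, looking through the full thickness for continuous membranes, intact mitochondria and compact myelin. Check the white matter especially, since myelin consumes a lot of osmium.

If the patches remain poor, trim down to the areas that were exposed from the start. Photograph each slice before restaining, as you won't be able to find those boundaries once everything is black. I would keep rescued slices out of staining intensity comparisons and be cautious about fine myelin measurements.

Next time, keep one slice per vial through every step, including resin. You can manage without the rotator by swirling gently every 10 to 15 minutes and turning each slice over halfway.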